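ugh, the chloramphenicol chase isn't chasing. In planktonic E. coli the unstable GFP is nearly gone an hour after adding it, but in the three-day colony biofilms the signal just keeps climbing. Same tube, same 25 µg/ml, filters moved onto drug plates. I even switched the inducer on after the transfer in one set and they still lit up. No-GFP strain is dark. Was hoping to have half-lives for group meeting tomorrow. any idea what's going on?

Most likely translation isn't stopping in the biofilms. Lighting up when induced after transfer points to new protein synthesis, which maturation of existing GFP wouldn't explain. Drug has to diffuse up through the filter into a huge number of cells, and 25 µg/ml may only partly inhibit them, just as fresh agar gives starved cells a meal.

Today, try 25, 100 and 300 µg/ml on spent or carbon-free agar, with a drop of the same concentration on top. Wait 30 minutes, then induce previously uninduced colonies, keeping no-drug and no-inducer controls. Also disperse one colony into liquid with 25 µg/ml and inducer. If that stays dark, the problem is exposure in the intact colony. If it lights up, the cells themselves are less susceptible, so try tetracycline or spectinomycin at about 100 or 500 µg/ml respectively, avoiding your resistance markers. Streak the plates with sensitive cells too, in case the drug went into hot agar.

If signal still rises without inducer once synthesis is blocked, suspect oxygen reaching immature GFP. Sample whole colonies over time and measure GFP by western blot, or aerate fixed, dispersed cells before reading. Inducer washout is a reasonable fallback chase.

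For tomorrow, show the planktonic half-life and the induction control. These biofilm curves can't give a half-life.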